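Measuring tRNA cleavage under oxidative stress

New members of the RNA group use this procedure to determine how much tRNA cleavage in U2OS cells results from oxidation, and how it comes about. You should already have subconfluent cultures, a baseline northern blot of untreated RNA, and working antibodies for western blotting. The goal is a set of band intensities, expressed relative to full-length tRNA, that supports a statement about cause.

A strong half-tRNA band needs both the release of RNases from RNH1 and oxidative inhibition of RTCB, a ligase that probably closes the nicks they make. Arsenite provides release alone and cuts roughly 1–2% of tRNA. Hydrogen peroxide provides ligase inhibition alone and yields almost nothing. Menadione provides both.

1. **Expose cultures to 100 µM menadione for 2 hours, then collect RNA.** This choice matters most. N-acetylcysteine (NAC) blocks menadione-driven cleavage completely, whereas arsenite-driven cleavage is unaffected and cannot safely be called oxidative. Supplementing menadione with arsenite gains nothing.
2. **Set up vehicle, 5 mM NAC, and menadione with NAC at the same time.** Loss of the induced band links it to oxidation. Repeat with a non-thiol antioxidant, because a direct reaction between NAC and menadione could mimic protection.
3. **Hybridize northerns with 5′ probes for tRNA-Gly-GCC and initiator tRNA-Met.** These let you measure halves and their parent tRNAs in the same lane.
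4. **Look for precursor tRNA-Tyr fragments.** RTCB normally joins this precursor's exons, so fragments signal its inhibition, sometimes by 15 minutes.
5. **Measure RNase release.** After 48 hours of expressing C-terminally His-tagged angiogenin, apply the stress and immunoprecipitate the tag from cytoplasmic lysate. Blot for RNH1 and angiogenin. Release lowers the RNH1 recovered per unit of angiogenin. Related RNases also make halves, so assigning the cleavage to angiogenin requires its depletion or deletion.
6. **Uncouple the events if needed.** Run 500 µM arsenite, 1 mM peroxide, and their mixture for 2 hours. The mixture should give the most halves because each supplies what the other lacks.
7. **Validate the pattern in your cultures.** It comes from one line at single doses, and results elsewhere are mixed. If it fails, vary dose and time. Precursor fragments alone point to RNases that remain bound, while weak halves alone point to a working ligase.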